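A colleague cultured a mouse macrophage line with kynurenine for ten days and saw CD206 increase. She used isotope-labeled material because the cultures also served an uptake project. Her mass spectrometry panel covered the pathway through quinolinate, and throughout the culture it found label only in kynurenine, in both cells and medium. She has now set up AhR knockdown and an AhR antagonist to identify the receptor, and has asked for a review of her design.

Her design is appropriate. The concern with a response this slow is that macrophages often turn kynurenine into quinolinate, which is thought to increase CD206 by way of NMDA receptors, Foxo1 and PPARγ. Where cells do that, receptor work should wait until an enzyme block, with quinolinate supplied to bypass it, has shown which molecule is active.

Here the label stayed in kynurenine over the whole period in which the phenotype developed. Because she sampled both cells and medium, neither a retained product nor a secreted one was overlooked. There is no conversion to interrupt, and an enzyme inhibitor arm would add little.

She should proceed with the known receptor. Vehicle and kynurenine should each be tested with the antagonist and its solvent, and with Ahr knockdown and a nontargeting control. She should confirm that knockdown lasts all ten days, that an AhR target gene is suppressed and that the cells remain healthy. If both interventions remove the CD206 increase, she can reasonably report it as AhR-dependent in this line.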